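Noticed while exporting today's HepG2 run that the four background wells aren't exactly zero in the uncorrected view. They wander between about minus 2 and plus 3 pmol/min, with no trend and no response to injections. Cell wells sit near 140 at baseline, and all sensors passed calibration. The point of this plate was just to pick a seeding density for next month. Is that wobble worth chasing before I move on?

No, that wobble isn't worth chasing. A few pmol/min either side of zero, with no drift or injection response, is ordinary background noise. It's about 2% of your baseline, and the software subtracts the average of those wells anyway, so leave background correction on and keep all four.

Go ahead and pick your density. A baseline near 140 pmol/min is comfortable on a 96-well instrument, so choose the density that gives an even monolayer, lies in the range where OCR still rises in proportion to cell number, and leaves room for the FCCP response. If two look equally good, take the lower, since HepG2 tend to pile up. Keep the same interval between seeding and assay next month so that the choice carries over.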